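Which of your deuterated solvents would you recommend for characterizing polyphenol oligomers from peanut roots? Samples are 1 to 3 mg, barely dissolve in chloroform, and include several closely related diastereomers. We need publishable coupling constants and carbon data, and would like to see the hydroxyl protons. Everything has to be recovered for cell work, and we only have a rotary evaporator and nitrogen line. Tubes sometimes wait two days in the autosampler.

I'd use acetone-d6, 99.9% D or better, from single-use ampoules. It dissolves most polyphenol oligomers well, gives sharp lines for measuring couplings, and usually shows phenolic hydroxyls at about 8 to 9 ppm. It also comes off easily at 30 °C or under nitrogen.

Dry each sample thoroughly, since water and residual acid broaden hydroxyl signals. Use about 180 µL in a 3 mm tube if your probe and autosampler allow, or 550 µL in a 5 mm tube, and reference to 2.05 and 29.84 ppm. Acquire proton data with a 4 second acquisition time. At 1 mg, expect an overnight carbon run, ideally on a cryoprobe, supported by HSQC and HMBC.

For the two-day wait, use tight caps, mark the liquid level and exclude light, because peanut stilbenoids can photoisomerize. Keep all the diastereomers in the same solvent at similar concentrations.

If signals overlap, try acetonitrile-d3, which also preserves hydroxyls and evaporates readily. Methanol-d4 is the fallback for poor solubility, although it erases the hydroxyl signals and can slowly deuterate resorcinol ring positions. DMSO-d6 gives the best hydroxyl peaks, but your equipment won't readily remove it. If you have acyclic 8-O-4′ stilbene dimers, it can also make their threo and erythro couplings indistinguishable.

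Before cell work, rinse each tube into a tared vial with ordinary acetone, dry to constant weight and recheck purity by HPLC.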